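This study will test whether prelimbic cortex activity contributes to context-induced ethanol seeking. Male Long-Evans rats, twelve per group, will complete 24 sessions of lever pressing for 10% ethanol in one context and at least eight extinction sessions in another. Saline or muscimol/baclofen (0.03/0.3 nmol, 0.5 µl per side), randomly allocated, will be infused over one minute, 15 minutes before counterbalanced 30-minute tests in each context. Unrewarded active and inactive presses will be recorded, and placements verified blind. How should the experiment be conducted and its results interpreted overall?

Let's start with what we deliver. In 0.5 µl, those doses give 60 µM muscimol and 600 µM baclofen, enough to inhibit nearby neurons after severalfold dilution. Onset takes minutes and the effect lasts roughly an hour or more, so testing from 15 to 45 minutes fits comfortably.

Could we simply be slowing the rats? The infusate makes a sphere about 0.5 mm in radius, and we might expect effective spread of roughly 1 mm. To abolish renewal through clumsiness, we would need to stop an animal making perhaps a few dozen presses in half an hour. That requires a substantial deficit, which is unlikely with only about 3 ng of muscimol per side, centred away from primary motor cortex. Inactive presses offer only a modest check because they are already few, but normal first-press latency would add reassurance.

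The same spread could reach the edges of infralimbic or anterior cingulate cortex. Concentration falls steeply with distance, so this mainly matters for borderline placements, which our histology will identify.

We can therefore run the study as planned, counterbalancing context identities, confirming ethanol consumption during training, leaving injectors in for a minute or two, and spacing tests at least a day apart. The key test is the treatment-by-context interaction on active presses. We expect saline rats to renew in the ethanol context and inactivation to reduce that renewal, with little change in extinction-context or inactive pressing. That pattern would support a prelimbic contribution to context-induced ethanol seeking, without implying that the role is unique to ethanol.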